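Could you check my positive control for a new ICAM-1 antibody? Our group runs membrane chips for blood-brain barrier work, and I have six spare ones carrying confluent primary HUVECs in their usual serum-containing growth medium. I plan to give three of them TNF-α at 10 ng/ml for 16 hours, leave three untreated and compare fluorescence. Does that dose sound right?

Yes, use 10 ng/ml. Doses need to drop to the low pg/ml range when serum-free, stem-cell-derived brain endothelium on chips receives TNF-α, IL-1β and IFN-γ together, because those layers can shed cells well below customary concentrations. You have HUVECs in serum, for which your TNF-α treatment is a routine way to induce ICAM-1. Treat for 16 hours, give the controls a matching medium change and take your normal look at the cultures before staining. Image both groups with identical settings, subtract background and report the signal relative to untreated chips.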